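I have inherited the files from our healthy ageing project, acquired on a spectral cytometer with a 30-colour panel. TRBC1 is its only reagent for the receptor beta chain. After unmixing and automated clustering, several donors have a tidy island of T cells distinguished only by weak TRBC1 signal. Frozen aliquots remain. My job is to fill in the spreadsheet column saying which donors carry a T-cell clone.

Thirty colours still leave me with one TRBC antibody, which commonly gives artefactual dim subsets even in benign samples. The algorithm grouped these cells by that signal, so their uniformity proves nothing. I will enter "indeterminate", since a clone is not excluded either.

Next I will thaw aliquots, stain TRBC1 and TRBC2 together, and define αβ populations with both channels left out of the clustering. A donor gets marked as carrying a clone only if such a population, with at least 200 events, shows over 85% of one isoform.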